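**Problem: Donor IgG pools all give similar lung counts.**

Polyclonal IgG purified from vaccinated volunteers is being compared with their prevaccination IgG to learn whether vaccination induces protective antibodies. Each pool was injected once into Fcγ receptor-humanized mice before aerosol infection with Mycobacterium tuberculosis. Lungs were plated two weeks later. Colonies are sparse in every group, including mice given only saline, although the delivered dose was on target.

**Likely cause:** The harvest may be too early for this line. Despite their C57BL/6 background, these mice can have lower lung burdens than wild-type animals at two weeks, with the gap largely closed by four. Sparse controls leave little measurable range, so the pools cannot yet be called inactive.

**Remedy:** Repeat with lungs collected at about day 21. Inject IgG the day before infection and again on day 10 to maintain exposure. Establish the amount separately for polyclonal material, since a monoclonal dose may not transfer. Anti-human antibodies generally rise around weeks four to five and are a poor reason to stop sooner.

**Verification:** Check that saline controls exceed the detection limit by more than the reduction you hope to see. Treat blank plates as left-censored values, and compare anti-human titers at harvest with baseline.

**If counts remain low:** Support for day 21 comes from one laboratory using the Erdman strain. Infect untreated humanized and wild-type mice together, and sample seven or eight of each at two, three and four weeks. Adopt the earliest time when humanized counts approach wild-type counts and comfortably clear the detection limit.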